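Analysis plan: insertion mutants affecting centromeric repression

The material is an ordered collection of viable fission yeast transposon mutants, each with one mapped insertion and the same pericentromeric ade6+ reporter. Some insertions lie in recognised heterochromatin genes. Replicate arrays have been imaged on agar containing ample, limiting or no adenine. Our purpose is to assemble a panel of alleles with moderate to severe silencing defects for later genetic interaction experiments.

Ranking colonies from white to red is customary, but although it captures severe defects, its pink middle contains few recognised silencing mutants. Intermediate growth should be severalfold richer in them. We will therefore grade adenine-free colony size as 1 (large), 2 (medium), 3 (just above wild type) or 4 (wild type), and retain all of grades 1 and 2. Pigment will neither admit nor exclude a strain. Support for this rule is slim and comes from deletions, so we will compare both readouts by the fraction of each grade with insertions in recognised genes.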